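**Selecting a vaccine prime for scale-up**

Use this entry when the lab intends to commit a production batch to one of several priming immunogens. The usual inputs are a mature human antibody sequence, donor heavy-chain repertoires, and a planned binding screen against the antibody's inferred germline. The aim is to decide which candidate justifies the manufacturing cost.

1. Search several unexposed donors' repertoires for length-matched CDR3s sharing the D-to-J pattern, with a wildcard at the ambiguous junction position. In PG9-like loops, a residue that is neither mature nor D-encoded leads, so check yours.
2. Count clonotypes once per donor, so expanded clones cannot dominate.
3. Screen with the residue that consistently ranks first. This is workable, though not shown to improve immunogens.
4. Release a candidate for production only after it binds diverse natural precursors, because binding one inferred germline does not ensure that.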